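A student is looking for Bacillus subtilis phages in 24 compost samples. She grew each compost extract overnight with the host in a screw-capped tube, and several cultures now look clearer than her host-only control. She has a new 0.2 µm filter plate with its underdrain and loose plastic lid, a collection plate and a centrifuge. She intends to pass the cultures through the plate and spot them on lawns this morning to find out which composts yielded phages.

**1. Does her filter plate need anything more than its loose lid to protect phage recovery?**

No. A loose lid causes trouble when hosts are incubated for many hours in a filter plate whose bare membranes rest on a sample. Such wells can lose liquid that the sample does not reliably replace, which lowers broth titres and can prevent recovery from soft agar. They need adhesive PCR film on every rim. Her phages, however, have already had their chance to multiply in capped tubes. The cultures will spend only minutes in the plate, too little time for meaningful evaporation, and she wants the liquid to pass through the membrane.

**2. How should she process the cultures?**

She should follow her original plan. First, she lets coarse debris settle or pellets it briefly so that it will not clog the membranes. She leaves the underdrain attached, because it directs each filtrate into its own collection well, and stacks the two plates. She loads each supernatant with a fresh tip, includes the host-only control, and records the positions. She then puts on the lid, balances the centrifuge and spins at 2,000 × g for 10 minutes. Finally, she makes tenfold dilutions in phage buffer, spots them on B. subtilis lawns and incubates these overnight. Leftover filtrates go into the refrigerator in closed containers.

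**3. How should she interpret the lawns?**

She can read them in the normal way. Separate plaques at higher dilutions, alongside a clean control, indicate phage from that compost. The titre in PFU/mL is the plaque count divided by the product of the volume plated in mL and the dilution, written as a fraction. Clearing that fades on dilution without resolving into plaques may come from an inhibitory substance. An unbroken lawn means that no phage was detected on this host under these conditions, and the lid gives her no reason to repeat the work.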